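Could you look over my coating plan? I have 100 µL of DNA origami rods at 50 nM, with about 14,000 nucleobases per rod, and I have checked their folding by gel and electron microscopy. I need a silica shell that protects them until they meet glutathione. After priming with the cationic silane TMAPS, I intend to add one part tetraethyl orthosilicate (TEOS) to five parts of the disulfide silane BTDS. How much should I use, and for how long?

Leave out the TEOS. Although BTDS would supply most of the silicon in your tube, the shell could still resist glutathione. TEOS probably builds an uncleavable network before much of the bulkier BTDS joins in. BTDS alone grows slowly, so give it more material and time.

Concentration × volume × nucleobases per rod gives you 70 nmol of nucleobases. Prime with a sixfold excess of TMAPS (0.42 µmol), add undiluted BTDS at 125-fold excess (8.75 µmol), and rotate for four days. The six hours that suit TEOS will be too short.

Next, incubate portions with and without fresh 10 mM glutathione for three hours. Wash them, leave them in magnesium-free Tris-acetate-EDTA for at least three hours alongside bare and TEOS-coated controls, and run a gel. Only the bare rods and reduced BTDS rods should fall apart. If unreduced BTDS rods also fail, increase the dose and time.

Evidence on blends is thin and results differ between labs, so put any blend you still want through this same test.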